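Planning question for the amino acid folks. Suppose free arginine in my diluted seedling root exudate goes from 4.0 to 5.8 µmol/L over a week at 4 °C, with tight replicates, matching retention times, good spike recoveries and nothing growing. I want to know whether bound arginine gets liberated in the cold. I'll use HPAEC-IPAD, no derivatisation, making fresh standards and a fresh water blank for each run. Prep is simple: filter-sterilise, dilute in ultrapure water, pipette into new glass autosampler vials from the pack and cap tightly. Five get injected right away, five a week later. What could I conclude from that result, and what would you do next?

The rise is 1.8 µmol/L, or 45%. Evaporation would have to remove nearly a third of the liquid, which is implausible in tightly capped vials at 4 °C. Filtration and the absence of growth make microbial production unlikely, while fresh standards account for changes in detector response. Peptidases can pass through a sterilising filter and work slowly in the cold, so liberation is possible.

But is the extra signal arginine? It is barely retained on an anion exchanger and elutes close to the void, where other poorly retained substances also appear. A matching retention time is weak identification there, and amperometry responds to many things besides amino acids. Good spike recovery shows that added arginine is measured properly, but an interfering signal underneath it would leave that recovery intact.

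What else changes during the week? The stored samples spend seven days touching new, unwashed glass and the cap assembly. Glass can release alkali, borate and silicate, and surfaces or septa can shed manufacturing residues. These might add to or distort an early peak. Vials from one pack could do so consistently, giving tight replicates. The fresh water blank never has that contact time, so it cannot separate a container effect from a change in the exudate.

The result would therefore show only that the signal at arginine's position grows during storage in those vials. I would run the week with the same diluted exudate split between the glass vials and polypropylene ones, storing ultrapure water in both types alongside, and measure everything at both time points.

If the stored glass blank gains a comparable signal, or the exudate rises only in glass, I would treat the increase as container dependent and move to polypropylene. If the exudate rises similarly in both while the stored blanks stay flat, the change belongs to the sample. I would then confirm the arginine increase by LC-MS, attributing it to liberation only if it holds up there.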